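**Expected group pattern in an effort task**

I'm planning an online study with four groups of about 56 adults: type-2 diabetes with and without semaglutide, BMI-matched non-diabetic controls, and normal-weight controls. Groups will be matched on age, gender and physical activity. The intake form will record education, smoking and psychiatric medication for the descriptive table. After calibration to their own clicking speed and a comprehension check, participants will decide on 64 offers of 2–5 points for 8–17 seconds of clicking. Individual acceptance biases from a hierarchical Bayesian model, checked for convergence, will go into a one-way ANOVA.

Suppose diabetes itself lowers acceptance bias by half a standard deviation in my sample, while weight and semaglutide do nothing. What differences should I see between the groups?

You should see both diabetes groups about half a standard deviation below both non-diabetic groups in acceptance bias, meaning they are less inclined to accept a given offer. The semaglutide and untreated diabetes groups should be similar to each other, as should the BMI-matched and normal-weight controls.

With 56 people per group, each pairwise difference has a standard error of about 0.19 standard deviations, so gaps of 0.2 between equivalent groups would be unremarkable. If the half-standard-deviation effect carries through to the fitted biases, the ANOVA has roughly 90% power. A single diabetes-versus-control comparison has roughly 75% power before correction, so some post hoc tests may miss significance. A planned contrast of the two diabetes groups against the two control groups is the clearest test, with roughly 95% power.

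Antidepressant use could be more common with diabetes and could affect motivation, but its contribution is the difference in prevalence multiplied by its effect in users. As a rough illustration, an excess of 15 percentage points and a sizeable effect of half a standard deviation would move a group mean by only about 0.08 standard deviations. That is well within sampling error and could neither create nor erase your effect. Your intake table will show the actual imbalance.

Expect two lower groups and two higher groups, divided by diabetes status, and most likely a significant ANOVA.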